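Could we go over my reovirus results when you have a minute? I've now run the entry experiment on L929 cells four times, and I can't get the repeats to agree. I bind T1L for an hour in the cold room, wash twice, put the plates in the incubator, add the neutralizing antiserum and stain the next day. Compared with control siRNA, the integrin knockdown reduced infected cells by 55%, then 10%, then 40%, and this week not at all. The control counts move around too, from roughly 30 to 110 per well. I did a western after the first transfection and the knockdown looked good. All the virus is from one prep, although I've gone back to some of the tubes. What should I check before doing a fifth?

Check the virus tubes and the knockdown in each run first. My best bet is that the tubes explain some of the drifting controls, while variable transfection explains the changing effect. A weaker inoculum should lower both groups proportionally, and your western only vouches for the first experiment.

1. Measure knockdown every time. Blot any saved lysates, then include parallel wells for a western or, better, surface staining by flow on infection day. Keep passage, density and the interval after transfection fixed, usually 48 to 72 hours. If the effect tracks the knockdown, you have your answer.

2. Compare a reused tube with an untouched one. Reovirus is fairly hardy, but storage and clumping can change the effective dose. Mix well, make single-use aliquots, and use one diluted master mix for both groups.

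3. Fix the time before antiserum. Plates warm slowly and unevenly in an incubator, and a long interval lets slower cells catch up. Add 37°C medium on a warm block and time from that moment. Antiserum added before warming should remove nearly all infection.

4. Count nuclei as well as infected cells. Integrin knockdown can loosen cells, so washing may remove a different number each time. Wash gently and report the percentage infected.

5. Raise the counts. At 30 cells per well, sampling noise alone is about 18%, enough to blur a modest effect. Aim for 200 or more in each of at least three wells, and fix at a consistent 18 to 20 hours.

Before the fifth run, do one small plate of untransfected cells comparing tubes at three doses, with antiserum at 0, 15, 30, 60 and 120 minutes. Pick a time giving about half the plateau, and keep a late point too.

If the results still disagree with confirmed knockdown, try a second siRNA or an antibody that blocks the mouse integrin. ISVPs make a useful control, since they should largely bypass the requirement. Bring the raw counts and tube history when we meet.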